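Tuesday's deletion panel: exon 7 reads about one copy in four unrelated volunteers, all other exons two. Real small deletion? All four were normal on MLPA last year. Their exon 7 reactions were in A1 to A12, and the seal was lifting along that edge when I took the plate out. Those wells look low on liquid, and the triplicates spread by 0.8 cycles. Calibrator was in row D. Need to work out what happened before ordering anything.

This is almost certainly evaporation, not a deletion. The lifted seal, low volumes and 0.8 cycle spread all implicate row A, while the calibrator was protected in row D. Four unrelated people with normal MLPA results are very unlikely to share a real deletion.

1. Mark Tuesday's exon 7 results invalid, and photograph the plate if you still have it.
2. Rerun the same four DNAs with existing reagents, putting exon 7, the reference assay and the calibrator in interior wells.
3. Press a fresh seal down firmly along the edges, spin, and check volumes afterwards.

Two copies with triplicates within about 0.3 cycles settles it. Only if a clean repeat still reads one copy would I order different primers, to check for a variant under a binding site.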